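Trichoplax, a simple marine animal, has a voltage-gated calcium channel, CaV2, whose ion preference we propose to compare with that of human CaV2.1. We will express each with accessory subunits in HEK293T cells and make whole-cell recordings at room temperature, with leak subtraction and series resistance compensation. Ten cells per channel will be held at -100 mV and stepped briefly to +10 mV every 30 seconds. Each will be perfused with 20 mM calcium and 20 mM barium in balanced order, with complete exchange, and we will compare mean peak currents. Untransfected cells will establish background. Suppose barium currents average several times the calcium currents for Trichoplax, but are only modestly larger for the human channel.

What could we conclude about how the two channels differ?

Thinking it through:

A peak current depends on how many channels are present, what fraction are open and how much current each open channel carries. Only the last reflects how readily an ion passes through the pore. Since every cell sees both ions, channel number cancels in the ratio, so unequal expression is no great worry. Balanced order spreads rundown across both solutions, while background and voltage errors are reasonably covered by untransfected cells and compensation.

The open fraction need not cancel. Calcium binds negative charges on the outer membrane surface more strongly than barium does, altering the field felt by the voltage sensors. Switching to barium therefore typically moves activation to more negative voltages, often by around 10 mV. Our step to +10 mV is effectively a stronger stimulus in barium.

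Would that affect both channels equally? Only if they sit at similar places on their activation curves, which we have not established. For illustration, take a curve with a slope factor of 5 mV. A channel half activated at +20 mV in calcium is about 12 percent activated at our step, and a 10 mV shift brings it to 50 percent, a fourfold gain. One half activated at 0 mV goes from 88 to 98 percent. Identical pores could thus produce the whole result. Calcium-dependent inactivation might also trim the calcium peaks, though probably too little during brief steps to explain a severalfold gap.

A voltage series would test that, but like our mean peaks, it requires each sweep to be unaffected by earlier ones. Thirty seconds at -100 mV would ordinarily suffice, and nothing in the set-up predicts otherwise. The exception comes only from measurements on this channel, and the data so far are sparse. Trichoplax CaV2 barium currents shrink with successive pulses, even with minute-long rests, while its calcium currents hold steady. The barium mean thus depends on pulse history, which balanced order cannot repair. A brief, strong hyperpolarization stops the decay, for unknown reasons, and brings the ratio close to the human channel's.

We therefore could not conclude that Trichoplax prefers barium more. We should repeat the comparison with a 50 ms prepulse to -200 mV immediately before every step, for both ions and channels. Plotting peak against pulse number, with and without the prepulse, will check stability, after which voltage curves can address the activation shift. We can be fairly confident that most of the contrast will disappear.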